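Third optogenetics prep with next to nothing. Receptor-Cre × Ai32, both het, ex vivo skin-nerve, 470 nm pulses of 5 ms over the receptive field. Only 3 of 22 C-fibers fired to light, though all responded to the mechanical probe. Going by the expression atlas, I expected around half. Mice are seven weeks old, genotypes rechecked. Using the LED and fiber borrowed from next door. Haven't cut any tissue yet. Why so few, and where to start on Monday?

My first suspect is too little light at the terminals, since the borrowed LED is an unknown. Next come weak ChR2 expression from one Ai32 copy, then Cre labeling fewer neurons than the atlas suggests. Three of 22 is too far below half to blame on luck.

On Monday, measure power at the fiber tip and divide by the spot area at your working distance. Aim to have roughly 10 to 30 mW/mm² available. If it is low, check the connectors, fiber and driver current, or borrow a laser. Bring the tip close to the corium side, and run an intensity series with 5, 50 and 500 ms pulses, at least ten seconds apart. If silent fibers are recruited, stimulation was marginal.

Also fix DRGs and skin from one mouse that day, before spending another prep. Stain with anti-GFP for ChR2-EYFP, adding PGP9.5 in skin and receptor RNAscope in DRG. Plenty of labeled somata with faint terminals points to low expression, which homozygous Ai32 should improve. Many receptor-positive cells without EYFP means incomplete recombination, so try older mice or another driver. Few receptor-positive cells means the atlas overestimated your target.

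If light and labeling both look good, your mechanical search may be missing mechanically insensitive Cre-positive fibers, so search electrically or with light instead.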